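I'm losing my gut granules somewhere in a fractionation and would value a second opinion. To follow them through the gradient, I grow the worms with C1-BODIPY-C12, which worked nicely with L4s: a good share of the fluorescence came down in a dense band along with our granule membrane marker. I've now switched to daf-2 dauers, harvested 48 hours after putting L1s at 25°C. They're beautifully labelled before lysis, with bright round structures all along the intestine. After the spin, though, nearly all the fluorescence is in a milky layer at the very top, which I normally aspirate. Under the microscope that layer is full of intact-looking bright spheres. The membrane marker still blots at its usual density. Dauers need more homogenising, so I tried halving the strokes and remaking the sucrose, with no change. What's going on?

Your granules are most likely still in the dense band, where the marker is, and the dye is now in lipid droplets. What fed C1-BODIPY-C12 labels depends on stage: gut granules are brightest in L4s, but in newly formed daf-2 dauers like yours the bright structures are mostly droplets. The likely reason is that the dye is a fatty acid analogue that gets incorporated into triglyceride, and daf-2 larvae build large fat stores on their way into dauer. Those droplets float, giving a milky layer of bright spheres. Changing the strokes or sucrose won't alter that.

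To confirm, save the top layer and blot it beside the dense band, precipitating the protein first to remove fat. Expect little granule marker on top, and enrichment of a droplet marker such as DHS-3 if you can detect it. Quicker still, look at both fractions in the DAPI channel and between crossed polarisers. Gut granules show blue autofluorescence and often birefringence, whereas the spheres should largely lack both. For a check in intact animals, label daf-2; glo-4 dauers, which lack gut granules, at the same age and settings. The bright structures should persist.

From now on, choose fractions by the membrane marker, with autofluorescence as a quick guide (roughly 340 nm excitation, 430 nm emission). A tagged granule protein such as GLO-1 or PGP-2 is a good alternative. Remove the fat with a brief preliminary spin so it doesn't contaminate the gradient, and return to whatever stroke count breaks the dauers well.

If the dense band has marker but no granule contents, suspect rupture and try gentler lysis in isotonic buffer, with L4s alongside as a positive control.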